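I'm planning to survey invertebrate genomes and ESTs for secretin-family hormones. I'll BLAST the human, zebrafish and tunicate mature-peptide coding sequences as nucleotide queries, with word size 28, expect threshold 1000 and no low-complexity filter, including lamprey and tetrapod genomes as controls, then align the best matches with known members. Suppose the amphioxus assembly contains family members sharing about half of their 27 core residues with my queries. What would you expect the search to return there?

I'd expect no hits to those amphioxus genes, and probably an empty result, even though they are in the assembly.

Short queries can lack sensitivity in any search, but here the deciding factor is the word size. BLAST needs 28 consecutive identical nucleotides before it will begin an alignment. Your core is only 81 nucleotides long, so that means a little over nine codons in a row with no differences, including their third positions. With half the residues changed, a run of nine conserved amino acids is already unlikely, and synonymous substitutions would almost certainly interrupt it anyway. If I assume roughly 60% nucleotide identity and independent sites, the chance of a seed is a few in 100,000 per query and gene. Clustered conservation would raise that, but hardly enough to make the search useful.

Would the expect threshold of 1000 rescue it? No, because that only determines which alignments are reported after a seed has been found. Turning off the filter doesn't supply a seed either, and chance 28-base matches are so rare that you shouldn't even see much noise.

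The controls could also reassure you wrongly. Human queries will find themselves and close tetrapod relatives, and a very conserved peptide such as PACAP might turn up in lamprey. That wouldn't demonstrate sensitivity at 50% amino acid identity.

I'd switch to peptide queries with tblastn, using word size 2 or 3 and a permissive threshold, and also search predicted proteins and translated ESTs with a profile HMM of the family. Matches this short may still score marginally, so assess candidates for a signal peptide and basic cleavage sites around the core. Test the approach by recovering known members about equally distant from your queries. A blank from the original search would tell you nothing about whether amphioxus has the family.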